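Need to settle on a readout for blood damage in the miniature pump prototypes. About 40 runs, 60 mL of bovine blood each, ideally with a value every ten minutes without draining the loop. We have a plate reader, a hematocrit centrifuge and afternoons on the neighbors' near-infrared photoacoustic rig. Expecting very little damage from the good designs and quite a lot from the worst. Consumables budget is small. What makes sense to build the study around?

Build it around plasma free hemoglobin on the plate reader. It is the standard hemolysis readout, costs very little and covers both your best and worst designs. Near-infrared photoacoustic amplitude can fall as cells lyse in concentrated blood, giving a rough estimate against an unlysed baseline. But a clear change may take 10 to 20% lysis, far more than even a poor pump usually causes, so I'd skip the rig. Hematocrit is also too insensitive.

Every ten minutes, clear the sampling port and gently draw about 0.2 mL into two or three hematocrit capillaries. Even with discards, a two-hour run need only take about 4 mL. Spin for five minutes, read the hematocrit, then cut above the buffy coat and collect the plasma.

Dilute it about tenfold in 0.01% sodium carbonate and use the Harboe method, reading 415 nm with background correction at 380 and 450 nm. Put lysed blood standards of known concentration on each plate, and dilute the worst samples further. If your reader lacks those wavelengths, a colorimetric plasma hemoglobin kit works but costs more.

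Compare pumps by the normalized index of hemolysis, calculated from the slope of free hemoglobin against time, following ASTM F1841. Keep flow, pressure head, temperature and hematocrit matched. Blood fragility varies between animals and with age, so use it within about 48 hours, randomize designs within each batch, and include an unpumped control and a reference pump. Pilot your best and worst designs first to settle the dilutions and run length.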